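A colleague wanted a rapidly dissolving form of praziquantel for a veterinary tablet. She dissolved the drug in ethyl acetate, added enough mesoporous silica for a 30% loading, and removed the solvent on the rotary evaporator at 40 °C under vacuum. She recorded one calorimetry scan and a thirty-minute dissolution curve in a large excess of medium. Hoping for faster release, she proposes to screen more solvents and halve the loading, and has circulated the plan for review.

She should examine evaporation temperature first. Evaporating at 40 °C under vacuum can leave crystals and slow release, probably because the solution saturates before the silica has adsorbed the drug. Hot solvent keeps the drug dissolved longer, which can matter more than the choice of solvent. This guidance rests on fenofibrate and one silica, with temperature and pressure not separated, so she needs to check it for praziquantel as follows.

1. Confirm that the drug dissolves well and survives boiling in the solvent. If it degrades, use a lower-boiling solvent or the highest temperature it tolerates.
2. Keep the composition unchanged, dissolving the drug fully before adding the silica.
3. Rotate at about 50 rpm with the apparatus vented, and boil at atmospheric pressure, which means 77 °C for ethyl acetate, until no liquid shows. A hotter bath under vacuum will not do, because pressure determines the boiling temperature.
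4. Then apply a vacuum below 10 mbar for 30 minutes and test for residual solvent. No best temperature is established for this stage.
5. Use both calorimetry and X-ray diffraction on fresh and stored samples. Her single scan could overlook trace crystals.
6. Measure release from hot and cool batches for two hours under non-sink conditions. Excess medium can hide precipitation and differences between nearly amorphous powders.
7. Calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. A value under 50 means that the profiles differ, and the curves show which is faster.
8. Choose the loading last, reducing it if the better process still gives crystals, slow release or poor storage stability.

Halving the loading now would double the powder needed in each tablet, possibly for no good reason.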